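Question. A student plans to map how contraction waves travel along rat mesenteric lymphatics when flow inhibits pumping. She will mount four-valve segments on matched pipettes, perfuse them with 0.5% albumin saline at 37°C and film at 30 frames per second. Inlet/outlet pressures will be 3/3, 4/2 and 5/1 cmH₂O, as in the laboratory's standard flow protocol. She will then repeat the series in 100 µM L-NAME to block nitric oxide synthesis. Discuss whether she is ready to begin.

Model answer. The plan trusts a standard test to bring out a response in this particular preparation. Yet a weak response can lie wholly within background, so that "less" is recorded as "none". Similarly, antibody staining that reveals the protein LRRK2 in human immune cells can leave normal mouse cells looking like knockouts, probably because they simply contain less.

Her long vessels correspond to the mouse cells. Their resistance probably keeps shear too low to release much nitric oxide. She would map essentially uninhibited vessels, and might conclude that neither flow nor nitric oxide affects conduction.

She should revise the plan. Healthy segments with three or four valves rarely show inhibition in ordinary albumin saline at gradients up to 4 cmH₂O. Most two-valve segments do, but mapping needs length, so she should add 1 mM L-arginine to the saline in the tubing, pipettes and lumen. Most long segments then respond, and she should report this as an enhanced response. Because arginine often overcomes 100 µM L-NAME, blockade belongs in separate, unsupplemented vessels, with native dependence tested in two-valve segments before and after the drug.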